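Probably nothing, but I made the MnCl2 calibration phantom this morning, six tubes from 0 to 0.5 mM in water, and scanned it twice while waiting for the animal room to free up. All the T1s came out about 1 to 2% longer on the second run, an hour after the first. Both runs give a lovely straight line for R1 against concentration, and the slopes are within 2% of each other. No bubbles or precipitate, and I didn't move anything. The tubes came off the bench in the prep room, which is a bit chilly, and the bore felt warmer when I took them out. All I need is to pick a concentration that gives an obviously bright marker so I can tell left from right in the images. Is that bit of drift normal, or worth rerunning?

That drift is normal, and there's no need to rerun. The T1 of water rises by roughly 2 to 3% per degree Celsius, so slight warming in the bore easily explains it.

Scan the tubes with your actual T1-weighted sequence and pick the brightest, or just use about 0.2 to 0.3 mM. The strongest tube isn't always best, because manganese also shortens T2 and can look dark at longer echo times. Seal the marker well, tape it beside the head within the coil's sensitive region, and write down which side of the animal it's on.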